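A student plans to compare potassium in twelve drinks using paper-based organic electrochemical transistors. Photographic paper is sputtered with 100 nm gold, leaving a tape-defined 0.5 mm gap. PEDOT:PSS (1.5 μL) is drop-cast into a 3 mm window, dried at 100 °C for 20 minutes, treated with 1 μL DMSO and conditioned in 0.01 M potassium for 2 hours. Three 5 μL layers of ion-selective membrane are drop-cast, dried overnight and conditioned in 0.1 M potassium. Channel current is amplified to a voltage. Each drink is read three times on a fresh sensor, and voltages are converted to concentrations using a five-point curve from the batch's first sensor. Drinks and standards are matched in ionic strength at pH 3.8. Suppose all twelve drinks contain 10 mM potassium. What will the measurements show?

I'll follow a potassium ion from the drink to the sensor. It meets a membrane loaded overnight or during conditioning with its carrier and potassium, and exchange at the surface sets a potential that changes by at most about 59 mV per tenfold change in concentration. Coming from 0.1 M conditioning, the membrane initially carries excess potassium, but after rinsing and a few minutes of settling, leakage should be trivial beside 10 mM. Matched pH and ionic strength mean the ion has essentially the same activity in drinks and standards.

So each sensor receives about the same chemical signal. What gets recorded, though, is the current through the PEDOT:PSS underneath, and that depends on the particular film. Each droplet has soaked and dried differently, bridged a hand-taped gap and received its own DMSO treatment. Thickness, length and conductivity set both the baseline current and its sensitivity to potential. Membrane thickness matters less to the equilibrium potential, although it affects settling.

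How much variation would matter? As a rough estimate, a tenfold potassium change might move the current by 10 to 20%, while handmade channels could easily differ by that much at the same concentration. An ordinary difference between devices could therefore look like a severalfold or even tenfold difference in potassium. Holding errors near 10% would require currents matched to better than roughly 1%, which is unrealistic here. Three readings on one sensor just repeat its offset.

I expect the twelve identical drinks to appear different, probably by severalfold, with deceptively tight triplicates and possibly some values outside the calibration range. Any peculiarity of the first sensor will also bias the whole set. The student should calibrate every sensor with its own standards bracketing 10 mM, then recheck a standard after the drink. The results should then cluster near 10 mM.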